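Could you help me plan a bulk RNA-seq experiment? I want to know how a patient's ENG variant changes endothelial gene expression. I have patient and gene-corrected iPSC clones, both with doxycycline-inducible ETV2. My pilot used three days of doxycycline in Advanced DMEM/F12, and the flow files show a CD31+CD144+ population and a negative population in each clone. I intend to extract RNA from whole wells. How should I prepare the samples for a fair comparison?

Fix the differentiation first, or differences in the proportion of unconverted cells will masquerade as effects of the variant. Advanced DMEM/F12 typically leaves most cells unconverted when ETV2 is the only driver. It contains insulin, which reduces purity, and it cannot stand in for ordinary DMEM/F12.

Plate each clone on Matrigel in mTeSR plus 10 µM Y-27632, aiming for near confluence after 24 hours. Start at 2 million cells per six-well well, and test 1, 2 and 3 million over three independent runs, since clones may behave differently. Rinse, then feed unsupplemented, insulin-free DMEM/F12 containing 1 µg/mL doxycycline daily for 72 hours.

Harvest with Accutase and stain part of every sample, looking for more than 95% double-positive cells in both genotypes. Cell numbers will drop, so work out how many wells you need from yield: viable cells harvested × double-positive fraction ÷ cells seeded.

Sequence independent differentiations, running both genotypes side by side, and record each sample's purity. Interpret the results as describing progenitors, because these markers do not establish maturity.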